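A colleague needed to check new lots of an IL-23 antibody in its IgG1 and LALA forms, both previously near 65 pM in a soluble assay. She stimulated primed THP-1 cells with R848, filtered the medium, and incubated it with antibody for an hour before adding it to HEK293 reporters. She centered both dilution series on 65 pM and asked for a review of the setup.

An IC50 depends on how antibody encounters cytokine. When CD64-positive cells keep secreting beside reporters, silenced antibodies can lose roughly tenfold in potency, while anchored IgG1 stays around baseline. Here, filtration removed the producers, and antibody had an hour to bind a fixed pool of IL-23. There is neither ongoing secretion nor a producer surface to anchor on.

Her shared range is therefore right. She should fit four-parameter curves, verify the upper and lower plateaus, and compare each lot with its reference, expecting similar values for the two forms.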